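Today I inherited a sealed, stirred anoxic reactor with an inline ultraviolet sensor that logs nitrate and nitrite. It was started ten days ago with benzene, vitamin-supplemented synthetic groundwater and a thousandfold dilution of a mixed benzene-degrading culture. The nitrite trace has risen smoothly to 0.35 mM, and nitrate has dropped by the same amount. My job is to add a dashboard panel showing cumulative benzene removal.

Most people would have the software divide nitrite by ten. That would display 35 µM removed, although the benzene is probably almost untouched. With so small an inoculum, nondegraders can reduce nitrate first, seemingly using the vitamins. I will label the trace "nitrate-reducing activity" and feed the removal panel only with gas chromatography measurements. When nitrite slows and falls behind nitrate loss, I will sample more often, since degradation may be starting. A benzene-free vessel seeded the same way will test whether other donors explain the rise.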